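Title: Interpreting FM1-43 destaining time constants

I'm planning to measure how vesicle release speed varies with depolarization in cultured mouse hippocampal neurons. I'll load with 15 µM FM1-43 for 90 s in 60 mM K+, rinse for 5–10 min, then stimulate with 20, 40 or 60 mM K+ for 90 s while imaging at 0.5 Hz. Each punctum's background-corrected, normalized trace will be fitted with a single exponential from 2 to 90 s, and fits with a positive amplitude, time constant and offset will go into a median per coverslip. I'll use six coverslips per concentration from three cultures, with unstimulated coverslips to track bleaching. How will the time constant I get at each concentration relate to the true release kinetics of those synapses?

Exponential fitting of FM destaining grew out of work on nerve terminals driven hard enough to lose most of their releasable dye. It assumes a steady release probability and a recording long enough to reveal the plateau. Hippocampal boutons in 60 mM K+ come reasonably close, with time constants of roughly tens of seconds, although dye departitioning and solution exchange add a few seconds. At 20 mM, depolarization opens few calcium channels, and emptying the pool could take several minutes.

A 90 s recording of such slow loss is almost straight, so amplitude, offset and time constant trade off against each other. Noise that bends a trace towards a plateau gives a short time constant and a positive offset, which passes. Noise that straightens it gives a long time constant and a negative offset, or no valid fit, which is discarded. Silent boutons drop out or contribute fits to bleaching. Losing a few percent would barely move a median, but losses at 20 mM could plausibly be tens of percent, mainly from the slow end. Unstimulated coverslips measure bleaching without undoing this selection.

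Release may also fade during sustained depolarization, as calcium channels inactivate and early firing stops. The free offset then absorbs unreleased dye, and the time constant describes the fading. A bouton losing 15% and another losing 75% can both return 20 s, despite a fivefold difference in initial release rate.

The fitted value should therefore be a fair, slightly slow index at 60 mM, less reliable at 40 mM, and substantially too short at 20 mM, compressing or even erasing the true dependence on depolarization. A better measure is the bleach-corrected initial slope or fractional loss for every punctum, scaled to releasable dye determined by a final exhaustive stimulation. Puncta should be selected on that final response, with rejected fractions reported for each concentration.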